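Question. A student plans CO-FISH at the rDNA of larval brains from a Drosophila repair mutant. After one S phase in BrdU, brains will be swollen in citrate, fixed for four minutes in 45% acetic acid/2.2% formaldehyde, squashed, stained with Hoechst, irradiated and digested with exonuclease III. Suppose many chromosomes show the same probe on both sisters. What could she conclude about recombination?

Model answer. The method interprets a molecular state, single-strandedness, after several reactive treatments, while crediting it to just one route. Whenever preparation can itself generate the state being scored, samples appear to hold forms that they originally lacked. For example, heating a membrane protein in strong detergent can produce an aggregate whose gel band passes for a natural modification.

Here the suspect treatment is fixation, and the apparent natural variant is a chromosome with signal on both sisters. Counting every such chromosome as an exchange could make a normal locus seem unstable.

She cannot yet infer frequent recombination. In testis squashes, brief exposure to 45% acetic acid can cause hybridization without BrdU, probably because acid-induced breaks open both strands to digestion. Brains may behave similarly. She should substitute 13% acetic acid/4% formaldehyde for 4–5 minutes, and validate it by fully processing brains from larvae given no BrdU. Only if these are essentially blank should she score mutant against wild type, fixing both in the low-acid mixture.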